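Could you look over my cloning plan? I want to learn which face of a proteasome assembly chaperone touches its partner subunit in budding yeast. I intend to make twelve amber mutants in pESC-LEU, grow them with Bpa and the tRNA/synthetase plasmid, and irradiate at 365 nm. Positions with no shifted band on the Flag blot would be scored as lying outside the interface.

A quick scan in the stock vector risks scoring real contacts as negatives, because too little of your chaperone would contain Bpa. In budding yeast, the leucine tRNA gene beside LEU2 on pESC-LEU greatly reduces Bpa incorporation at amber codons. The basis is hands-on experience, not a recorded side-by-side test, but make the change before you start. Digest the empty vector with HpaI and SfoI, purify the backbone away from the released segment, and ligate its blunt ends together. Sequence the junction, then make your twelve mutants in this plasmid.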